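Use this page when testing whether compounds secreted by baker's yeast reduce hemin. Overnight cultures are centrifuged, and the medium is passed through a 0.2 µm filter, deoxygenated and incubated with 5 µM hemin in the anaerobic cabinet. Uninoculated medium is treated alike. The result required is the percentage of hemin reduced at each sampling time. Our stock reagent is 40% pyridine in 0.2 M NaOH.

1. Confirm that the sample is filtrate. A preliminary 10% pyridine wash is needed for intact yeast, where 40% raises the ferrous signal, probably by breaching membranes. Filtration has already removed the cells.
2. Add an equal volume of deoxygenated stock directly, giving the normal 20% pyridine. Omit ferricyanide, which would oxidize the product.
3. Cap the cuvette to exclude air, and measure baseline-corrected A557.
4. Add dithionite to reduce the remainder, and remeasure.
5. Report 100 × initial / final absorbance alongside the uninoculated control, since medium itself may reduce hemin.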